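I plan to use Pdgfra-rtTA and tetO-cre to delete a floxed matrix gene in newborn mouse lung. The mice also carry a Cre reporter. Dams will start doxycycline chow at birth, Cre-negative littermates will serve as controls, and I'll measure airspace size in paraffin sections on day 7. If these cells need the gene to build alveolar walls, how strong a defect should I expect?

Possibly a much weaker one than the gene deserves. Your comparison treats a whole cell population as altered because the animal was treated. Whenever an intervention reaches only some members, the others carry on working and hide the population's importance. Neuron tracing shows how easily coverage is overestimated: small tracer injections miss the earliest-born cortical cells projecting to lower brain regions, and those cells get credited to another class.

Your equivalent of the small injection is the drug's passage through the dam. Pups don't eat her food, and her milk probably supplies too little doxycycline. Chow alone is reported to label poorly, although the shortfall hasn't been quantified. I would suspect patchy deletion too, with intact cells still making matrix, so you might wrongly call the gene dispensable.

Dose the pups themselves, controls included. Give one intraperitoneal injection of 100 mg/kg on the day of birth, or 15 µL of a 10 mg/mL solution for a 1.5 g pup. Keep the dam on 625 mg/kg chow through day 7. Because floxed alleles differ in how readily they recombine, score both the reporter and loss of your gene's product in individual PDGFRα-positive cells before interpreting airspace size.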